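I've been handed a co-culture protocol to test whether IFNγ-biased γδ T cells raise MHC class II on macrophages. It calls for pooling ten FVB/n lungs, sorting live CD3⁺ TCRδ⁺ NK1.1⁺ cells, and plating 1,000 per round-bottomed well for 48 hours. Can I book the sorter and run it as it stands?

Only one stain says what kind of γδ cell I'm plating, and its reputation comes from different mice. Change the setting and unexamined populations can share a label. I remember that NG2, used to count the brain's myelin-forming precursors, also labels dividing immune cells, inflating counts after irradiation.

My uninvited cells would be lung Vγ6⁺ cells. I'd probably plate mostly IL-17-biased cells, then credit whatever the macrophages did to IFNγ producers.

So the gate must change. NK1.1 tracks CD27⁺, IFNγ-biased cells in C57BL/6J, but leans towards the CD27⁻ subset in FVB/n. I'll collect CD27⁺ cells whatever their NK1.1, using a fluorescence-minus-one boundary. Since that only enriches, I'll give spare cells three hours of PMA, ionomycin and brefeldin A, then stain for IFNγ and IL-17A.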